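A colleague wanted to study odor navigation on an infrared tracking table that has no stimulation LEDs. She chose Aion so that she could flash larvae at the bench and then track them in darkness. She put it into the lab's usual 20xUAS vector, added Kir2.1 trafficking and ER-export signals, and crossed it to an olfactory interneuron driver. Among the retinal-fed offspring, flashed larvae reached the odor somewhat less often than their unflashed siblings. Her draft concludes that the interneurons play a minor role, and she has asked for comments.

The word "minor" assumes that the unflashed siblings navigate normally, and this design never tests that. Aion with these signals can disrupt behavior at 20xUAS without deliberate activation. Both groups could be impaired, leaving little for the flash to remove. Dark leak and protein overload are possible causes, but neither is proven. I recommend the following work, of which the first step matters most.

1. Track unflashed, retinal-fed experimental larvae alongside driver-only and effector-only larvae handled identically. If all three agree, the existing baseline is acceptable.

2. If they disagree, shield the vials and the route from bench to table. A slow channel accumulates the effect of dim light over minutes. Give 595 nm closing light and track again.

3. If navigation is still poor, move the construct to a 5xUAS backbone such as pUAST-attB, which is where I would start any new Aion line with these signals. Keep the present landing site so that the lines are comparable. Do not rely on a Kv2.1 soma-targeting motif, since its benefit in mammalian neurons may not carry over to larvae.

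4. Measure navigation before opening, after opening, and after closing. Begin with about 5 seconds of 460 nm light at 8 mW/cm², and close with 595 nm. Judge the depth of inhibition against Kir2.1 under the same driver, which needs no light on the table.

5. Adopt the lowest tested expression that gives normal initial navigation, adequate inhibition, and recovery. Add UAS copies only if inhibition stays weak with enough retinal and light, and then repeat step 1.

Support for 5xUAS is limited to Aion in one neuron type, and a weak driver may need more. Nor is 20xUAS always harmful, as it remains the starting choice for KCR1. Her own controls must decide whether this line can support the conclusion.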